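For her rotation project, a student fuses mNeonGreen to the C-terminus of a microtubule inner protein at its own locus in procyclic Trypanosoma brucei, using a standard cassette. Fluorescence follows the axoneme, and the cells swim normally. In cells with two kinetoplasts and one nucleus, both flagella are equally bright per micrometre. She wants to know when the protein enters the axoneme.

1. What has she established? The fusion can enter growing axonemes. The native protein might still arrive later.

2. Why does correct localisation leave the timing open? C-terminal tagging can abolish enrichment in the old flagellum while sparing axonemal targeting, possibly by replacing the regulatory 3′ untranslated region (UTR) or disrupting protein contacts.

3. What should she do next? She should tag the N-terminus with mNeonGreen in another line, keeping the native 3′ UTR, and remeasure. Equal brightness again supports addition during assembly. A brighter old flagellum suggests masked late addition, which she should check with an antibody in wild-type cells.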